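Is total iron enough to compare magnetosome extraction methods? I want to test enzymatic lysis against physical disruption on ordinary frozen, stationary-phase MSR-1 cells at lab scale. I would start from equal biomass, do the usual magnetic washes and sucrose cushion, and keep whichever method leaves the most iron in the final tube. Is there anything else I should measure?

Measure how many cells are in that tube. Lysozyme and detergent, at about 90% lysis, leave whole cells that ten magnetic washes and a 60% cushion fail to remove. You also get more iron than with physical disruption. It may come from those cells, in which case your winner would be getting credit for material it never released.

The simplest course is to break the cells mechanically. Chill a 10% (w/v) suspension to 4°C in 50 mM HEPES, 5 mM EDTA, pH 7.4, and homogenize it once at 10 kpsi. That avoids the carryover you would see by electron microscopy.

If you need the enzymatic comparison, disperse every sample and count by phase contrast with a DNA stain alongside. Check yourself against a known number of added cells. Then calculate:

maximum leftover iron = remaining cells × starting iron per cell.

Don't scale anything by percent lysis. If that maximum covers much of the difference, or there are clumps you can't see into, redo the extraction mechanically. Otherwise, go with your iron numbers.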